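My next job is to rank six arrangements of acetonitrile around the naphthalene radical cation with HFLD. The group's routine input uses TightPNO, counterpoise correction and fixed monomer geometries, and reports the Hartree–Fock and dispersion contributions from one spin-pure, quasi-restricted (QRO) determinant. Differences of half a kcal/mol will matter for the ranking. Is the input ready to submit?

I notice that a single approximation runs through both contributions, although they can be evaluated independently. Consistency of that kind feels safe, but it can burden one term with a limitation that only the other requires.

In this input the Hartree–Fock term carries that burden. For aromatic radical cations with water, QRO reference energies leave errors near 1 kcal/mol, several times those from unrestricted Hartree–Fock (UHF), perhaps through lost spin polarization. With acetonitrile I can only suspect the same. I can't predict the sign, or assume that it cancels between arrangements, so my ranking could be wrong.

I'll edit the input first. QROs stay for dispersion, the only term needing a restricted determinant, and the counterpoise-corrected reference energy will come from UHF. Its trouble in MP2 is no reason to avoid it here. I'll examine ⟨S²⟩ for the cation and all six complexes, adding QRO and restricted open-shell totals only if contamination is strong, with 0.2 above ideal as a loose warning. Because the partner is new, I'll also run the lowest two arrangements with DLPNO-CCSD(T), which should reveal whether their order holds.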